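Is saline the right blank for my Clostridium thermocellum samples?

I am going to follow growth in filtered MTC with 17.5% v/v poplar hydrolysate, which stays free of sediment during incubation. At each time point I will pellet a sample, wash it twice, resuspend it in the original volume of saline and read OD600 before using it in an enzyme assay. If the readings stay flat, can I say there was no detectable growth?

Yes. Flat traces mislead when cells are read in the hydrolysate medium itself, which C. thermocellum can lighten enough to read below an uninoculated blank, going by negative readings and visible fading rather than measured color. Lost color then offsets turbidity.

You wash the medium away before reading. Whatever changes its color, that liquid never reaches your cuvette, and your cells sit in the same saline as the blank. Zero on saline, plot the readings as planned, and report a flat series as no detectable growth.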